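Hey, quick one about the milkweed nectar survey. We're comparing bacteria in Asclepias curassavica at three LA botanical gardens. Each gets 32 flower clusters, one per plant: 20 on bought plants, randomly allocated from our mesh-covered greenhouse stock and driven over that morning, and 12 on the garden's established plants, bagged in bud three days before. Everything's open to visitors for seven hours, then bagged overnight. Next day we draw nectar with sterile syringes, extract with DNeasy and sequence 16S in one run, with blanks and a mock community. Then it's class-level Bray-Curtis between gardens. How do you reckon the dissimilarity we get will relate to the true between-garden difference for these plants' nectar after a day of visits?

The first thing I'd consider is plant origin, since greenhouse and established plants could carry different bacteria. To create a false garden difference, though, origin would have to be unevenly represented. You have the same 20:12 mix everywhere, with the bought plants randomly allocated, so a general origin effect is balanced. It would take quite lopsided sample losses to undo that. Any differences among the gardens' own established plants are part of what you're measuring, although you couldn't attribute them solely to that day's visitors.

Nectar also holds little DNA, so shared reagent contaminants could make the gardens look more alike. They would need to be a substantial share of the reads, which your blanks should reveal, while the overnight bagging gives deposited bacteria time to multiply. The mock community likewise lets you spot serious processing bias.

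Finally, nectar communities are patchy, and finite samples give a Bray-Curtis value above zero even when gardens are identical. Averaging 32 plants at class level should keep that modest, so it matters mainly if the true difference is tiny. Shuffling garden labels within each plant origin will show you that floor.

I'd expect your dissimilarity between garden-average profiles to be a reasonable estimate of the true class-level difference for these plants, with perhaps a little inflation from sampling and no spurious separation from pooling. It describes this mix of plants after one day's exposure and a night's growth, and gardens that match at class level could still differ in genera or strains.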